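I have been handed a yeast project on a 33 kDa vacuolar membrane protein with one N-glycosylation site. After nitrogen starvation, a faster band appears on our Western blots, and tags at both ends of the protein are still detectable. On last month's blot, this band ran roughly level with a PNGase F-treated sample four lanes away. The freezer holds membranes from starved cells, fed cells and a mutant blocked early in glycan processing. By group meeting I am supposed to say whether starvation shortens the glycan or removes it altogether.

What would I see if just one sugar remained? Until I know that, "roughly level" tells me little. I need a standard carrying exactly one sugar, and I can make it. Endo H leaves a single GlcNAc on the asparagine, whereas PNGase F takes everything off.

My instinct says that 203 Da, about 0.6% of this protein, must be invisible. But migration also reflects SDS binding, shape and charge, and an Endo H product of this size can run visibly above its PNGase F counterpart. That observation is qualitative and rests on one protein, so I have to check it with mine.

1. I will use the processing mutant as my source of Endo H-sensitive protein. Since boiling may aggregate it, I will denature in 1% SDS at room temperature.
2. I will make untreated, Endo H and PNGase F portions and digest to completion, adding nonionic detergent before PNGase F because SDS inhibits it.
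3. I will load untreated, Endo H, PNGase F and starved samples in that order, adjusting amounts until the bands are thin and equally dark.
4. I will look for a clear drop with Endo H, worth about 1–1.7 kDa, and a slight further drop with PNGase F. Everything depends on that second step. Unless it appears reproducibly, my gel cannot tell one sugar from none.
5. If it does appear, a starvation band level with the PNGase F product supports complete removal, while one slightly higher suggests leftover sugar.
6. I will also give the starved sample PNGase F. A drop confirms residual N-glycan. No movement settles nothing alone, since the change could be unresolved and a lone GlcNAc resists the enzyme.

At the meeting I should mention that PNGase F turns asparagine into aspartate, which may itself alter migration. Naming any remaining sugars will take mass spectrometry or NMR.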